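In some droplet single-cell RNA sequencing controls, where every droplet receives the same RNA solution, synthetic ERCC spike-ins are noisier than the sample's own (endogenous) genes. Those genes show nearly Poisson noise, meaning variance equals the mean, once each droplet's total count is accounted for. A baseline fitted to such spike-ins would overstate the genes' technical noise.

The spike-in excess varies between controls and can be large. Its cause is unknown. Genes above roughly 0.1% of total counts sometimes slightly exceed Poisson too. Results differ between labs, so check your own protocol.

Always account for droplet totals when using unique molecular identifier (UMI) counts. Unequal totals inflate variance and explain most of the apparent extra noise in raw control counts. Using an RNA-solution control:

1. Total the endogenous counts, N_i, in each of the n droplets.
2. For each gene or spike-in with counts k_i, calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Plot V/M against mean count, μ, and compare spike-ins with genes at matched counts. Poisson noise gives V/M near 1.

If both are near 1, use V = M as the baseline, with no need to drop spike-ins. For near-Poisson genes, this describes controls about as well as a fitted curve, though it can run slightly low for abundant ones. If only spike-ins are high, leave them out and use the same baseline. If the genes rise clearly above 1, fit V/M = 1 + φμ to the genes alone, where φ measures extra noise. If your control lacks endogenous genes, or you have only real cells, treat Poisson as a lower bound on technical noise.

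How well the Poisson baseline identifies biologically variable genes isn't established, and RNA solutions miss any noise from breaking cells open. In real cells, check whether your candidates survive a higher baseline. First try ranking genes by V/M and seeing which clearly exceed 1 + 0.01μ, or your fitted curve if that is higher.

The usual negative binomial model, which allows extra variance, still fits unscaled control counts. It also fits total variance in cultured cell lines, which strongly exceeds Poisson.

With newer droplet chemistries, nuclei, plate-based UMI protocols or other spike-ins, run the control check before letting either spike-ins or Poisson set your baseline.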